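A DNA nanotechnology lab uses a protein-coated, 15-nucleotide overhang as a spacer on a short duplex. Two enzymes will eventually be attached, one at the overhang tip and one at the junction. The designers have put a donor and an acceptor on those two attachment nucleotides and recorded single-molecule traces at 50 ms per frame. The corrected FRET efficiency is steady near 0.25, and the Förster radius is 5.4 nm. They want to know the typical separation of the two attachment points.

An excited donor either decays by itself at rate k or transfers its energy at rate k(R0/r)^6, where r is the dye separation and R0 is the Förster radius. The fraction transferred is the transfer rate divided by the sum of both rates, which gives E = 1/[1 + (r/R0)^6].

The only distance in this expression is the one between the dyes. Every tip position on a sphere around the acceptor therefore gives about the same signal. This causes trouble when low FRET is used to claim that an overhang never loops back, since the tip might touch the duplex well away from the acceptor. That claim calls for comparing acceptors at the junction and about four and eight base pairs inside.

Here, however, the dyes occupy the two attachment points, and their separation is the whole question. Wherever else the tip goes, r is the quantity the designers need. The existing construct is sufficient, and the ordinary calculation follows.

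First, select traces with one donor and one acceptor, and discard frames after bleaching. Compare with bare DNA to confirm that the level belongs to the coated state.

Second, obtain E = IA/(IA + γID), where ID and IA are the donor and acceptor intensities corrected for background and crosstalk, and γ accounts for unequal detection and quantum yield. Check individual traces to make sure that the peak represents one steady level.

Third, invert the efficiency equation to get r = R0(1/E − 1)^(1/6). With E = 0.25, this is 5.4 × 3^(1/6), or about 6.5 nm.

Finally, state the limits. Dye linkers, orientation and environment make the distance approximate, and motion faster than a frame is averaged. The designers can report an apparent separation of about 6.5 nm between the labeled attachment points, with no close approach between them detected at 50 ms resolution.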